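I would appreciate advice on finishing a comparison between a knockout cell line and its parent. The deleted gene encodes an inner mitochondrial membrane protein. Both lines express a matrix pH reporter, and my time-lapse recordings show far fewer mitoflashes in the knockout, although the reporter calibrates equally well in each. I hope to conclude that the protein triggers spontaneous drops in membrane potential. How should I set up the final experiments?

Your knockout could have fewer drops, or just as many drops that no longer raise matrix pH. Calibration cannot distinguish these, and running TMRM in a separate dish would not show which drops flashed.

Put TMRM into the reporter cells and capture both channels together at 37°C, with frames no more than a second apart. Most importantly, let TMRM alone define your events: rapid, reversible falls beyond baseline noise, one per synchronous region. Afterwards, inspect the reporter at each site for stable focus and an above-noise rise beginning within roughly one frame.

Gather about 60–200 drops per line over three or more experiments. For every cell, give drops per minute and, where drops occurred, the proportion that flashed. Fewer drops would support your triggering idea. A normal rate with a smaller proportion implicates the pH response, without revealing the molecular cause. Repeat both measurements after restoring the protein.

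Published experience is mixed, so see for yourself that roughly 90% or more of parental drops flash, and that both lines are healthy and load enough TMRM.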